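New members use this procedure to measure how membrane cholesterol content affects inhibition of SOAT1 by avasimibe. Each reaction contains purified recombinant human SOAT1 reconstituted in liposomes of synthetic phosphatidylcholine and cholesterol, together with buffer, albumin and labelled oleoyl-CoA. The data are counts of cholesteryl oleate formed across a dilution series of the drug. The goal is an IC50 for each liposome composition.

1. Review what the reaction contains. In cells such as activated human T cells, avasimibe can also reduce glucosylceramide synthase activity, so a membrane phenotype calls for sphingolipid measurements and comparison with pactimibe and eliglustat. These liposomes contain neither that synthase nor its substrate, ceramide. Read reduced ester formation directly as SOAT1 inhibition.
2. Confirm that product accumulates linearly over the incubation, because substrate depletion distorts apparent potency.
3. Keep solvent, albumin, enzyme, oleoyl-CoA and total lipid constant. Avasimibe is hydrophobic, so extra protein or lipid can change how much reaches the enzyme.
4. Subtract the enzyme-free blank to remove background. Calculate percentage activity as 100 × (drug counts − blank)/(vehicle counts − blank), using a separate vehicle control for each composition because cholesterol itself changes the rate.
5. Fit a four-parameter logistic curve against log concentration. Include both plateaus, since the midpoint is poorly defined without them.
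6. Repeat with independent reconstitutions to capture preparation variability, and report each IC50 with its confidence interval and liposome composition.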